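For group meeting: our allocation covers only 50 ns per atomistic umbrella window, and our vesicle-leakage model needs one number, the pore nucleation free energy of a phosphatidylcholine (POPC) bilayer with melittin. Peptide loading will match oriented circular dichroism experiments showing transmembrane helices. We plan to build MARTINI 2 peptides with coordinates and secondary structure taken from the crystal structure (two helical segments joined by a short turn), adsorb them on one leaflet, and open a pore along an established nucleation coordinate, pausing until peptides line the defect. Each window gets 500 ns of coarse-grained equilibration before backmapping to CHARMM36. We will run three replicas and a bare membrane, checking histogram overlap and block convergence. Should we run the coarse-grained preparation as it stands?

The number we get is the work of opening a pore with the peptides in whatever arrangement we hand to CHARMM36. In 50 ns, water and lipid headgroups can adjust, but a 26-residue peptide is unlikely to refold or turn over in a bilayer. So what does the preparation decide for us?

MARTINI 2 makes pores too costly, but we're discarding its energies, and the coordinate forces the defect open. Loading one leaflet creates stress, though that is also how melittin first meets a vesicle. Pausing takes care of peptides reaching the defect, but lining it doesn't mean spanning it.

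That brings me to the turn. In MARTINI 2, secondary structure is an input that sets backbone stiffness and bead polarity for the whole run. Labelling those residues a turn gives us a permanently more flexible, more polar hinge, where real melittin has a kink in a largely continuous helix. The two arms could then fold into a U, with both ends at the original leaflet, and sit against the defect without crossing it. Another 500 ns can't change the assignment, and backmapping would inherit the shape, though results on this trapping differ between labs.

Would we notice? Histograms can overlap and blocks can agree within a trapped conformation. All three replicas share the topology, and the bare membrane has no peptide. Matching the dichroism loading doesn't enforce the orientation it shows either. We could get a precise free energy for the wrong pore, and any error enters the nucleation rate exponentially. I don't know that the hinge will fold, but nothing downstream would repair it.

So I wouldn't run it as it stands. Let's keep the crystal coordinates but assign a continuous helix through the turn, leaving CHARMM36 to relax the local kink. Then, before spending atomistic time, let's confirm that the pore-lining peptides in the open windows are extended and span the bilayer.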